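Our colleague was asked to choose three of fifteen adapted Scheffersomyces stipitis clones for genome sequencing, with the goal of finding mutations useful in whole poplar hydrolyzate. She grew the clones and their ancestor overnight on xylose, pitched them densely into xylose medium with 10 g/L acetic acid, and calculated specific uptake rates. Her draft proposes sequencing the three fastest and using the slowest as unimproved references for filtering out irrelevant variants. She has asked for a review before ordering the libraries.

The overnight cultures all contained xylose, so every clone entered the assay already induced. In whole poplar hydrolyzate, cells use glucose first and must start xylose metabolism in the presence of acid. A clone that excels at this changeover could be among her slowest, and her filter would then throw away the useful mutations.

The sequencing order should wait for a repeat with paired glucose and xylose precultures of every clone and the ancestor. She should harvest at matched stages with sugar still present, wash without sugar, and pitch at equal density, with and without acid. Uptake is the xylose decrease divided by elapsed time and mean biomass. The common window must begin at pitching and close before any flask runs out.

She should then rank each set against the ancestor and calculate q(glucose-grown)/q(xylose-grown) for every clone. Support for such reversals is slim and their mechanism is unknown, so she should test the clone × preculture interaction. If the orders differ, glucose-grown leaders confirmed in hydrolyzate deserve priority for sequencing. A clone should serve as an unimproved reference only if it shows no gain after either preculture.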